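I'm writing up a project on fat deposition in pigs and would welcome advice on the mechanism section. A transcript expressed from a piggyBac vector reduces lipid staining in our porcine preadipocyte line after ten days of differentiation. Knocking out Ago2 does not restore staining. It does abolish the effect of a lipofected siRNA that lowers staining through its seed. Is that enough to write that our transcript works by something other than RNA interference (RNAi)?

So far, you can write that the effect does not require Ago2 in this line. The stronger claim assumes that a lipofected siRNA predicts how an expressed RNA behaves. Yet hairpins made inside a cell can remain effective after Ago2 loss has disabled transfected guides. Seed pairing represses targets without cleavage, leaving other Argonautes able to take part. Groups disagree about how widely this happens, and you should test it directly in pig cells.

Choose two or more shRNAs with established seed-mediated effects in your line, plus a scrambled one. Integrate them with piggyBac into parental and knockout cells, select as before, and run the full ten-day differentiation. Make sure they are expressed, and score each against scrambled cells of its own genotype.

Should the shRNAs lose their effects while your transcript keeps suppressing lipid, you can present that as evidence against RNAi. Should they remain effective, the knockout supports neither explanation. You would then need to remove additional Argonautes, with the same controls and an Ago4 measurement, or try a second line.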